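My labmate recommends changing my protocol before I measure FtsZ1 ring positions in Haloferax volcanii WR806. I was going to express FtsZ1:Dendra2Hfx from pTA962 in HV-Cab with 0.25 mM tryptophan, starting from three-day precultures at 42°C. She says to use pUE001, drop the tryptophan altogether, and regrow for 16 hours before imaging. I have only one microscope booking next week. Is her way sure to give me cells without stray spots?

Yes. For your strain, fusion and growth conditions, it clears the foci, which are gone within 12 hours of regrowth. With your original protocol, expect roughly half the cells to have foci even after 18 hours.

Don't be put off if you look at the stationary pUE001 preculture. Most of its cells will have spots, about as large a share as with induced pTA962. They are small, come several to a cell, and are some ten times fainter than the one big focus that pTA962 usually gives. Counting positive cells at that stage would wrongly suggest that the switch had achieved nothing.

Prepare tryptophan-free HV-Cab with 0.45 mM uracil and 0.16 mM thymidine, and use it for both preculture and regrowth. The cells will grow because pUE001 supplies trpA.

The price is weak rings, so use sensitive, constant, nonsaturating settings and bring supplemented plasmid-free cells to judge background. Log the number, size and intensity of any spots apart from the rings. Dilute into fresh medium 16 hours before your booking and go ahead.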